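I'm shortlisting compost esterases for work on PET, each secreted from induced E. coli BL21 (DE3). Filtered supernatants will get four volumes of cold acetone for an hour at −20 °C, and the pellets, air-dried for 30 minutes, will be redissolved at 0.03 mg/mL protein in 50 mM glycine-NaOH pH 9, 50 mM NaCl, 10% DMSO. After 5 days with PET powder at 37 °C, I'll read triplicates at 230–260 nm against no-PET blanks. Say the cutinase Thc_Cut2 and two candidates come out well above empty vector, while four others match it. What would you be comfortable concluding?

Let's start with what could make us miss an enzyme. Acetone can unfold proteins or leave pellets that redissolve poorly. To hide an active candidate over five days, though, it would have to remove most of its activity. Cold acetone and brief drying are usually tolerated by small secreted esterases, and Thc_Cut2 shows that active enzyme can get through our procedure. An unusually fragile candidate could still suffer, but we have no reason to suspect a general failure.

Could we get false positives from the UV reading? DMSO absorbs at the short end of our window, residual acetone at the long end, and protein contributes too. Each no-PET blank contains those same ingredients, while empty vector with PET covers leaching from the powder and host activity. Small mismatches are unlikely to explain signals well above that control, especially if the difference spectrum peaks near 240 nm, as terephthalate and its esters do.

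We also matched total protein, so a poorly secreted candidate gets a smaller enzyme dose. Secretion can easily vary severalfold, which limits both our ranking and what we say about the negatives.

So we can comfortably shortlist the two candidates as releasing soluble aromatic products from this PET powder, consistent with hydrolysis, and follow up by HPLC for terephthalate and MHET. The other four show no detectable activity as prepared, at pH 9 and 37 °C. If we want to revisit them, a gel and a p-nitrophenyl ester assay on the redissolved material would show whether active enzyme was present.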